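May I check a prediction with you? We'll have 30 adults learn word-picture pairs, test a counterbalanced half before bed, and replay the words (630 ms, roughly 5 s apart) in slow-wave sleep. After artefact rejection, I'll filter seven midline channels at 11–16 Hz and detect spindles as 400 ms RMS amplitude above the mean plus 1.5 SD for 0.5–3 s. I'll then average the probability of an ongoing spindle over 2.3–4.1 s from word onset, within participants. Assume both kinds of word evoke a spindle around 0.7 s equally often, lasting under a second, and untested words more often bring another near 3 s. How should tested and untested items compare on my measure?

The measure is the fraction of time between 2.3 and 4.1 s occupied by a detected spindle, averaged across trials. It therefore depends on which events reach that window and how long they stay in it.

One concern is that the early spindle could spill into the window and imitate a separate late effect. A spindle starting around 0.7 s and lasting under a second ends by about 1.7 s. A centred 400 ms RMS window could extend its apparent end by roughly 0.2 s, and filtering adds a little more, but that still leaves a margin of several tenths of a second. To create a difference, early spindles would have to run substantially later or longer than assumed, and do so more in one condition. The stated timing gives no reason to expect that. At the other edge, the next word arrives at about 5 s, too late for its response to contribute.

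A second concern is refractoriness, since one spindle makes another less likely for a few seconds. This could create a late difference if one class evoked fewer early spindles, but the early rates are equal here. It may limit how often second spindles occur, without cancelling the assumed excess for untested words. Those spindles, near 3 s, fall well inside the window and should be detected comparably with a threshold shared across conditions.

Untested items should therefore show a higher mean spindle probability than tested items over 2.3–4.1 s, reflecting the additional late spindles. The difference will be smaller than the difference in the proportion of trials containing one, because each fills only part of the window. As a rough illustration, an extra 0.8 s spindle on 10% of trials would raise the measure by about four percentage points.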